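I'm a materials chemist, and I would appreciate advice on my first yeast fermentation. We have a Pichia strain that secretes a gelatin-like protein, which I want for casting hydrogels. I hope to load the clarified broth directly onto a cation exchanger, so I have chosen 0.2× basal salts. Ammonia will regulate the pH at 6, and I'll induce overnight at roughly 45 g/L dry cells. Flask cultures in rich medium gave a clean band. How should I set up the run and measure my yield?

Make one change before any cells go in: add 5 g/L ammonium chloride, and only then adjust the pH.

Your rich medium had plenty of nitrogen. The diluted salts will start with enough for only about a quarter of your intended biomass, because less phosphoric acid captures less ammonia. You cannot count on pH regulation to keep ammonium available. Without the supplement, protein breakdown can set in without warning and leave you no product by morning, when extra nitrogen would restore nothing.

The price is around 12 mS/cm of additional starting conductivity. Accept it, and dilute or diafilter ahead of your column.

From the glycerol feed on, collect broth every three or four hours. Test its ammonium, adding more if it is heading toward zero, and judge yield and harvest time from the full-length band on reducing gels. If that band fades while ammonium is abundant, induce for less time at a lower density.

This is a practical precaution whose mechanism is unconfirmed, and your time course will show whether it suffices for your polymer.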